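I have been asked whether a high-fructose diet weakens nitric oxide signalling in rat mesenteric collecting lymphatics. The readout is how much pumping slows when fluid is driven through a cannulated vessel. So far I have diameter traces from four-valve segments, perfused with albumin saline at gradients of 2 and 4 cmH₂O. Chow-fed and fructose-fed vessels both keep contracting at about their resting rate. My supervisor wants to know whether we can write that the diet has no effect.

I can't write that yet, because my controls have no response for the diet to weaken. Even healthy segments with three or four valves rarely slow at these gradients. Their length adds resistance, probably leaving too little shear to release much nitric oxide.

My question concerns native signalling, so I'll switch both groups to two-valve segments, most of which should respond unaided. I'll record two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O, confirm recovery, and repeat after 20–30 minutes in 100 µM bath L-NAME. The inhibition lost after blockade is what I'll compare between diets.

If we must keep long segments, 1 mM L-arginine in the luminal saline should make most healthy ones respond. However, that is an enhanced response, and extra substrate might conceal a dietary deficit. Arginine also competes with L-NAME and often defeats it, so blockade belongs in separate, unsupplemented vessels.

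This guidance rests on limited evidence. I'll check that short chow-fed segments slow on our rig before committing more animals.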